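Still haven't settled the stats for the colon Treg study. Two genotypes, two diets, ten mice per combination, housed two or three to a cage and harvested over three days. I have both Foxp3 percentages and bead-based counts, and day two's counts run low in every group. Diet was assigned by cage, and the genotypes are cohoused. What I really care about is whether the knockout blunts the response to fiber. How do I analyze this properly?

Use a mixed model with genotype, diet, their interaction and harvest day as fixed effects, and cage as a random effect. The interaction tests your question directly, whereas a significant fiber response in wild types and a nonsignificant one in knockouts would not establish blunting.

In R, with lmerTest loaded, fit `lmer(log(count) ~ genotype * diet + factor(day) + (1 | cage), data = d)`. Use Kenward-Roger degrees of freedom, since you have only about 14 to 20 cages. Keep cage in even if its variance is tiny, because that is the unit you assigned to diet.

- Choose one primary outcome before testing. Unless you already specified counts, I would use Foxp3 percentage among live CD4 cells, which is less sensitive to digestion yield. Fit the same model to the logit of the proportion.
- Analyze counts on the log scale, so the day term absorbs a proportional loss on day two. Check total CD4 counts too, since Treg percentage can rise because other cells decline.
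- Keep day two, and rerun without it as a sensitivity check. Low counts with normal percentages suggest a recovery or bead problem. Tabulate groups by day, because adjustment works best when all four appear on each.
- Include sex if you used both, and check the residuals for unequal spread and influential cages.

Use emmeans to estimate the fiber effect in each genotype and the difference between those effects, with 95% confidence intervals. For example, a 2-fold rise in wild types and a 1.2-fold rise in knockouts gives a ratio of 0.6, and an interval wholly below one supports blunting. Plot individual mice, marked by harvest day, so baseline differences are visible.

Ten mice per group will reliably detect only a large interaction, so a wide interval spanning one is inconclusive. Cohousing also shares microbiota, which could mask a knockout effect that works through microbial composition.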